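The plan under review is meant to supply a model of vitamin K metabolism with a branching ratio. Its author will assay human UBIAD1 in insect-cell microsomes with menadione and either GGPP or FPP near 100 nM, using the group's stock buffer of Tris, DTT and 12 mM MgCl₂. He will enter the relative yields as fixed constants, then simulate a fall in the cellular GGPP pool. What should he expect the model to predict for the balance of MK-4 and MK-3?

Titrate magnesium separately for the two donors before fixing any constant. Use 0, 0.1, 1, 10 and 30 mM added MgCl₂, treating no addition as the baseline for GGPP. In these microsomes, MK-4 yield declines with supplementation while the yield from FPP climbs. As planned, the model will therefore predict a larger share of MK-3 than it would from unsupplemented assays, and a buffer choice will be presented as cell biology.

Calculate the MK-4 to MK-3 ratio at every shared concentration. Report each donor's best yield too, but keep those out of the branching ratio, since competing reactions experience the same surroundings.

The response is not consistent from lab to lab. Magnesium stimulates purified, yeast-expressed UBIAD1 at 10 µM GGPP, and that preparation peaks at a lower pH, so suppression cannot be assumed inside mammalian cells. Repeat the series at pH 7.0 and 8.5 to see how this preparation behaves.

Replace the single constant with the measured range, labelled by magnesium and pH, and take forward the predictions that hold across it.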